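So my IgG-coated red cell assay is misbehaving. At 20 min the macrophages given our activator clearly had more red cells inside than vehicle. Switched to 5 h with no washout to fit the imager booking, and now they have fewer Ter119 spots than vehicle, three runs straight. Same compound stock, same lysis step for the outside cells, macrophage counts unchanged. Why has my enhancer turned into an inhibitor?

It's probably still an enhancer. At 20 minutes you mostly measure eating, whereas at five hours you count what has been eaten but not yet digested. Red cells can lose their shape and Ter119 staining well within that time. There are three explanations worth considering, likeliest first.

1. The activated cells have already digested their meal. They eat early, then slow as targets run out or Fc receptors are internalised, while vehicle cells keep acquiring fresh, stainable cargo. The activator may also speed digestion. A short pulse fixes either problem.
2. The spot count is missing cargo. Crowded or fused phagosomes get counted as one object, and fragments fall below the size threshold. Check your existing images and compare integrated Ter119 intensity per macrophage.
3. Longer exposure really does reduce uptake, for example through desensitisation. Test this by giving compound alone for five hours, followed by your 20-minute assay. If the enhancement disappears or reverses, keep treatment short.

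For the next run, feed for 20 minutes, lyse the outside cells, wash, and fix at 0, 1, 2 and 5 hours, keeping compound present. Plot each group as a fraction of its own starting signal. A higher start shows enhanced uptake, and a steeper fractional decline shows faster digestion.

Alongside that, repeat your continuous five-hour assay with and without 100 nM bafilomycin, added to both groups 30 minutes before feeding. If the activator's deficit disappears or reverses, digestion explains it. This is the quickest test if you only have room for one.

Should you need cumulative uptake over hours, label the red cells with PKH26 and measure total fluorescence per macrophage, since the dye outlasts the epitope.

The imager booking needn't set your assay length, though. Stop at 20 minutes, lyse, fix in 4% paraformaldehyde for 15 minutes, and keep the plate in PBS at 4°C in the dark. It will wait several days for your slot.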